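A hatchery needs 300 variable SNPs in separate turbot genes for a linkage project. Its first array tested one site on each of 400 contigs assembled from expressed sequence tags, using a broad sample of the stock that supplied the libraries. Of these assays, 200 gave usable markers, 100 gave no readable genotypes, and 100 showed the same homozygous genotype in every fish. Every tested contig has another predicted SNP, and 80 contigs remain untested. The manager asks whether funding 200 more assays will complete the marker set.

**1. Can the manager simply apply the first array's yield to the new order?**

That depends on which contigs fill it. Yield is assay success multiplied by the polymorphic fraction of working assays, here 300/400 × 200/300 = 0.5. Comparable untested contigs should give about that, and so should those with unreadable assays. Failure probably comes from something local, such as an intron under an oligo, which another site escapes.

Contigs that gave one genotype are poorer prospects. The erroneous reads or rare haplotype behind the first prediction may also support the next. Provisionally allow two-thirds of the original yield, or one marker per three assays.

**2. What should be ordered, and will it be enough?**

First sort the old results into failed, monomorphic, polymorphic and probably paralogous, setting aside any with heterozygosity above about 0.9. Assuming the 200 markers pass, take all 80 untested contigs and all 100 failed ones, avoiding the old oligo sites. Give only the last 20 places to monomorphic contigs, whatever their design scores. Throughout, including for favourite genes, prefer sites with more than two minor-allele reads, ideally from different fish. That preference is unproven and favours common alleles.

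The forecast is 180 × 0.5 + 20 × 1/3, or about 97 new markers. Discarding the failures and retrying every cleanly genotyped but invariant contig would give only 80 × 0.5 + 100 × 1/3, or about 73 from 180 assays. Even the better order is borderline for the 100 needed, so the manager should reserve money for a top-up.

**3. How far can this forecast be trusted?**

The evidence is limited and the mechanism is inferred. Short exons or very dense polymorphism could make failures recur. After a pilot or the full run, calculate both component rates for each contig history, with binomial confidence intervals, and use them to rank and size the top-up.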